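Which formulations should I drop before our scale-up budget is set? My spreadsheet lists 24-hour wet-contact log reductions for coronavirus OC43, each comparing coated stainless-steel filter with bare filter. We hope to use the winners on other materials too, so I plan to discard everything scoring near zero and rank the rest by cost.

Bare steel filter can itself lower recoverable OC43 by roughly four logs during a wet day, so your cutoff could discard active coatings. Before ranking, repeat with at least three identically treated plastic dishes and an immediate-recovery baseline. In log titres, baseline minus plastic is natural decay, and plastic minus bare steel is substrate activity. Steels may differ, so check yours. If it is active, retest with uncovered drops dried for about three hours. Rank on bare minus coated once bare steel matches plastic, then confirm on each intended material.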